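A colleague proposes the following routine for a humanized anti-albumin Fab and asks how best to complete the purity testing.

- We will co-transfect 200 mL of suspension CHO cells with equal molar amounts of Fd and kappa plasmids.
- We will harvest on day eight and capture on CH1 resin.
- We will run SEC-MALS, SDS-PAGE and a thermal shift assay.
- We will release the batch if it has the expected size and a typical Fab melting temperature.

The release criteria need a test of chain pairing. With certain humanized sequences, transient CHO cultures secrete disulfide-linked Fd homodimer despite the light-chain plasmid. It binds this resin and has Fab-like size, bands and melting behavior, so a mixture could pass every listed test.

Add non-reduced intact LC-MS after purification. Work out two target masses, one for Fd plus kappa and one for two Fd chains, subtracting about 2 Da for each disulfide. Ask the analyst to search for both and to omit reducing agent, which would erase the pairing information. A peak at the second mass demonstrates homodimer, although its intensity is not an exact percentage.

If that peak appears, try a fivefold molar excess of light-chain DNA first, allowing for lower yield. This can remove low levels from IgG, but success with Fab cannot be assumed, so measure the new batch's intact mass as well.

Release the batch when the routine tests pass and Fd–kappa is the only pairing detected.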